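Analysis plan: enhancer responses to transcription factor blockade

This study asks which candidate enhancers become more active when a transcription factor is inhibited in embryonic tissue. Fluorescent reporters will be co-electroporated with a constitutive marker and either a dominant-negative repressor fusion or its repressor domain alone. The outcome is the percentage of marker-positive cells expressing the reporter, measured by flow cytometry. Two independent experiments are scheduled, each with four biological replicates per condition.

The primary comparison will be between each candidate's fold change and that of a reference enhancer from an unrelated cell type in the same tissue. Significance against the repressor-only control is insufficient, since such fusions can lift unrelated reporters roughly two- to fourfold. That range is not well established across systems and will not serve as a cutoff.

The reference will share the candidates' backbone, receive both effectors, give countable signal, and lie outside the factor's specific control, as will its cell type. An enhancerless construct will assess leakiness only, because its signal may be too low to reveal a general increase. Known induced and repressed reporters must move in opposite directions.

Fold change, F, is the mean percentage with the fusion divided by the mean with the repressor alone. We will estimate S = F(candidate) / F(reference) from the reporter-by-effector interaction on log percentages. A specific call requires a significant increase and a multiplicity-adjusted confidence interval for S entirely above 1 in both experiments. Increases resembling the reference will be reported as indistinguishable from background.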